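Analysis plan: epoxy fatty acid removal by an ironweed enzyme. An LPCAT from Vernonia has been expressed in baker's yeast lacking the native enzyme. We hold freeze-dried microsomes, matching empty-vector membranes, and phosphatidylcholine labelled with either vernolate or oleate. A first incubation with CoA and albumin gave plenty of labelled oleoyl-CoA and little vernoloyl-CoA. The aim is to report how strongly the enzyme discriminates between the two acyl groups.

Vernolate is an unusual, oxygenated fatty acid, and its CoA ester must survive among yeast thioesterases to be counted. The hydroxy fatty acid ricinoleate shows the danger. Its CoA ester is hydrolysed around five times faster than oleoyl-CoA and gains little protection from albumin. Almost everything transferred ends up as free acid, even with unlabelled acyl-CoA present, so a preferred substrate looks rejected. We cannot assume that vernolate behaves likewise, and will check directly.

1. Vernoloyl-CoA and oleoyl-CoA will each be incubated with empty-vector membranes at the assay's albumin concentration, and their breakdown measured.
2. Microsomes containing about 40 µg protein will receive 9 nmol of an equimolar mixture of the labelled lipids. Reactions will contain 200 nmol CoA, 1 mg bovine serum albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and run for one hour at 30 °C.
3. Parallel reactions will use empty-vector membranes, or the CoA scavenger DTNB in excess over free thiols. Simply withholding CoA is inadequate because hydrolysis of the added acyl-CoA supplies more.
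4. After extraction with acetic acid and chloroform/methanol, free fatty acids in the chloroform will be resolved by thin-layer chromatography and counted individually.
5. The aqueous phase and precipitated albumin will be washed three times with chloroform, saponified, acidified and extracted, and their fatty acids separated and counted. Because acid can open epoxides, a vernolic acid standard will go through the same workup to check recovery.
6. Transfer of each group will equal (acyl-CoA dpm + free acid dpm − corresponding empty-vector dpm) / specific radioactivity.

Selectivity will be the ratio of these totals. Free acid will count as transfer only if DTNB reduces it to traces, since persistent release suggests a phospholipase. We will conclude that the enzyme disfavours vernolate only if its combined total remains below that of oleate.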